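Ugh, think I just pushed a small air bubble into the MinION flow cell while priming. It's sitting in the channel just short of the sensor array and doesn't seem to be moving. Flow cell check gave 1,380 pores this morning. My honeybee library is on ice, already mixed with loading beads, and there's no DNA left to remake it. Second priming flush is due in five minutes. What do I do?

Hold off on the second flush, as it could push the bubble onto the array and destroy the pores it touches. The five minutes is only a minimum, and your library will be fine on ice.

With the SpotON port closed and the priming port open, set an empty P1000 to 200 µl. Seat the tip upright in the priming port and slowly turn the dial up to 220 to 230 µl to draw the bubble back. Watch the array throughout, since it must stay covered with buffer, and take no more than 20 to 30 µl.

Once the bubble is out and liquid fills the port, open SpotON and slowly give the 200 µl flush through the priming port. Have a droplet at the tip before inserting it, and leave the last few microlitres behind.

If the bubble won't move, don't force it. With an irreplaceable library, I'd prime a spare cell. If you have none, flush very slowly by dialling the pipette down, stopping if the bubble advances.

If air reaches the array, close the ports and repeat the flow cell check before committing the library. Counts in priming mix are only a rough comparison, but I'd happily load at around 800 or more. Resuspend the beads gently just before loading, as they will have settled.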